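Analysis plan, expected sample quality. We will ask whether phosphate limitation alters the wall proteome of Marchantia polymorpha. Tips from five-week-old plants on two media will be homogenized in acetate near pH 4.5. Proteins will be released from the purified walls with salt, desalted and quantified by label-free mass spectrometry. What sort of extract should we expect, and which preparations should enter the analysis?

Most people would first put DTT in the grinding buffer and trust desalting to remove contaminants. We expect that route to give very dark samples. At pH 4.6, tips of this age yield extracts approaching black despite DTT, and the color survives an Econo-Pac 10DG column. Grinding with 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) instead gives light brown extracts fit for proteomics. TCEP is a likely contributor, though the benefit is established only for the combination.

A pilot on one batch will therefore precede the main harvest. Duplicate grinds of several grams will receive the combination, 20 mM DTT or 30 mM DTT, each corrected to pH 4.6. A fourth pair will receive the combination uncorrected, with its pH recorded. All will share 1% PVPP and the same timing.

We will budget for roughly 20 µg of protein per gram of fresh tips. Acceptance will require a color no deeper than light brown, sufficient protein and reproducible SDS-PAGE bands. One condition that passes will be used for both media from the first grind.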